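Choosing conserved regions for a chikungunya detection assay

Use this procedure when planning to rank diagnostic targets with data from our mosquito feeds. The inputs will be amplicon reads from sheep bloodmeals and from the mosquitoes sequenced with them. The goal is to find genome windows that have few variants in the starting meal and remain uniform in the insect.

1. Downsample all samples to one depth, because coverage affects variant detection.
2. Tabulate frequencies for all twelve substitution types in each meal batch and mosquito. Chikungunya in sheep blood can yield surplus rare G>U calls, even without sonication, so raw totals could make conserved windows look variable.
3. Flag any batch whose G>U rises clearly above the other samples, because its variant counts and nucleotide diversity may be inflated.
4. Hold rankings that depend on flagged batches. If G>U is equally low everywhere, rank windows from the unfiltered calls.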